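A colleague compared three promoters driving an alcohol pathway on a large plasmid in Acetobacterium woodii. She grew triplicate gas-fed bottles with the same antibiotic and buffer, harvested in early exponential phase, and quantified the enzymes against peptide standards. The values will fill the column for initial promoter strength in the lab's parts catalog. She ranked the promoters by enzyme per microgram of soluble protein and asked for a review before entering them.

Measurements like these come from young, steadily dividing cells, in which enzyme abundance reflects synthesis balanced against dilution and turnover. With the same genes, backbone and growth conditions, differences between constructs give a reasonable comparison of how strongly their promoters start out.

Such a harvest can mislead when it is used to choose a strain that must keep producing after growth slows. Strains that look alike early can diverge by stationary phase, and plasmid expression can fade despite selection. For that decision, a single sample is better taken at the start of the plateau.

Her catalog entry, however, is initial promoter strength. Whatever happens later cannot alter that quantity, and a stationary sample would mix it with subsequent changes in expression. Exponential phase was the right time to collect, and no further harvest is needed.

She should go ahead and calculate the mean and spread for each set of triplicates, in nanograms per microgram of soluble protein. She can then enter the ranking along with the medium, antibiotic and harvest density.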